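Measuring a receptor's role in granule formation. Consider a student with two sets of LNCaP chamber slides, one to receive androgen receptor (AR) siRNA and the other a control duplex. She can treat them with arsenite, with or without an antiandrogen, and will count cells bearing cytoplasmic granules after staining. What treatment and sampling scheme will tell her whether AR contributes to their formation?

She should follow assembly over time under mild combined stress. Knockdown cells trail controls at 30 and 60 minutes but draw level by 75, and above about 100 µM arsenite they do not trail at all. A conventional strong treatment or a lone late sample conceals the effect.

Both sets receive enzalutamide for 24 hours, with 10 µM as the starting concentration, and then 20 µM arsenite. Parallel chambers are fixed at those three times and stained for G3BP1 plus YB-1.

Vehicle and single treatments should leave control cells without granules. If arsenite acts alone, a lower dose is the first thing to try. If even the combination fails, arsenite is titrated with and without antagonist. High-dose chambers serve to demonstrate that both sets can assemble granules.

Because the delay is known from only one siRNA, attributing it to AR takes an independent siRNA and evidence that major granule proteins are undiminished. When the curves separate and then meet, she should conclude that assembly is delayed and still takes place.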